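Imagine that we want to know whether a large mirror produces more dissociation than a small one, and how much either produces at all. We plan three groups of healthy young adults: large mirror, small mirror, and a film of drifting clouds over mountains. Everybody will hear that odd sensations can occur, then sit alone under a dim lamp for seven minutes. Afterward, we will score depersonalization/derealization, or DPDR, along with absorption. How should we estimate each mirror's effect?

Look at the third group, because both estimates depend on it. You would like to call those clouds zero. Yet a nature film, seen alone in that light, pushes DPDR up in people of average or high trait dissociation. Absorption goes up even in low scorers. Subtract the film group and both mirrors can look ineffective together.

Why would a film do that? Passive, immersed staring is one candidate, though that remains a guess. You can choose a better control without settling it. Hand people a factual article, say on cathedral architecture, in the same room and light for the same seven minutes. Reading gives no detectable DPDR rise at any trait level.

Measure the trait on a separate day beforehand. Then measure DPDR and absorption separately, before and after, in all three groups, and recruit enough people to check the readers by trait level. Average and high dissociators do become more absorbed while reading, so you cannot assume zero there either. For each outcome, report each mirror group's change minus the readers' change.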